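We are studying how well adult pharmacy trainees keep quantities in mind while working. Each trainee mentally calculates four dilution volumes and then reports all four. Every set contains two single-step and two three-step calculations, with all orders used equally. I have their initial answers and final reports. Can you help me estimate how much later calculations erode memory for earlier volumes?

In children, multi-step answers are recalled worse than single-step answers, although their own calculation does not lengthen retention. Whether adults share this cost is uncertain, so measure it. Your sets give single-step volumes the longest waits, which could hide forgetting despite balanced orders.

Model the log odds of correct report using trainee, session, categorical position, a three-step indicator for that volume, and the number of three-step calculations afterwards. The indicator estimates the cost, and the count estimates erosion. Remove the indicator and refit: a count coefficient that flattens or turns positive suggests masking.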